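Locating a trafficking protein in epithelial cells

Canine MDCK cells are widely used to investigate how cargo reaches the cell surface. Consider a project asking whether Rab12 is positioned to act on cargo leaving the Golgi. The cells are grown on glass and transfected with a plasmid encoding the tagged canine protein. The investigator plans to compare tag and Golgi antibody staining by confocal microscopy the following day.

Here permeabilization should precede fixation. Direct fixation retains excess cytosolic Rab12, which can veil the Golgi-associated protein with either an amino- or carboxy-terminal tag.

Living cells are rinsed in cold acetate buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2), then held on ice for five minutes with 40 µg/mL digitonin added. The cytosol is washed away, and fixation follows.

These conditions come from HeLa cells and have transferred inconsistently between laboratories. Verify, beside untreated cells, that soluble GFP escapes and Golgi structure survives.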